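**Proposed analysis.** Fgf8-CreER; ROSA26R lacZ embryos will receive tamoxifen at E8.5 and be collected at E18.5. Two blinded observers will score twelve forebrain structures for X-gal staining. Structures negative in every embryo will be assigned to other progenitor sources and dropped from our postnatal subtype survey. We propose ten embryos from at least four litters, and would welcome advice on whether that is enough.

**Review.** The sample size is meant to make a zero trustworthy, yet every observation passes through the same means of detection. Whatever that method cannot see will be missing consistently, and the consistency will feel like confirmation. All ten embryos share one pulse and one reporter. Neurons missed by either would be credited to another source, and dropping their structures would remove your chance to discover the mistake.

No number of blank ROSA26R sections proves that a structure receives nothing. Budget first for checking Cre efficiency and timing, including removal of any neomycin cassette and pulses on adjacent days, since well-suited drivers let this reporter label most adult forebrain neurons. In your lineage, however, it appears to miss some even at E18.5, for no known reason. The picture across laboratories is mixed, and the evidence is qualitative, so you need your own comparison and cannot apply a correction factor.

Please assign some litters to a separate cross with Tau-lox-STOP-lox-mGFP-IRES-nLacZ, which detects neurons but not progenitors. Score both crosses at E18.5 with identical dosing and section levels. Retain every structure labeled in either, and follow the Tau animals to about six weeks for subtypes. Describe the remainder as having no contribution detected with this driver, timing and pair of reporters.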